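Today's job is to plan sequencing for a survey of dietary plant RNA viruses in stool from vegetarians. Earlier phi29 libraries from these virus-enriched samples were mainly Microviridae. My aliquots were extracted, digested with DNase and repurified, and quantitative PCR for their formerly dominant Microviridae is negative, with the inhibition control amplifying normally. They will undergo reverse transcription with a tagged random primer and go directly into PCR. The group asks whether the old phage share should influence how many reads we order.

I need to decide whether the templates behind those old reads can reach the new libraries. With total nucleic acid from enriched stool, they can. Reverse transcriptase copies single-stranded DNA, and tagged primer carried into the PCR can probably provide the second tag. Microviridae may then take as large a share as they do after phi29, even with no second-strand reaction.

These aliquots, however, met DNase after extraction, when capsids no longer protected the genomes. Digestion before extraction would have spared them. The negative quantitative PCR confirms that the phage DNA is effectively gone, so leftover primer has no Microviridae template to work on.

I will therefore plan an ordinary RNA virome at our usual depth, with no allowance for the old phage share. I will run the protocol as written, carry a blank, and map to our assemblies plus references that include plant RNA viruses. Experience with these preparations is mixed across labs, so I will look over the family breakdown in the first batch as part of routine quality control.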